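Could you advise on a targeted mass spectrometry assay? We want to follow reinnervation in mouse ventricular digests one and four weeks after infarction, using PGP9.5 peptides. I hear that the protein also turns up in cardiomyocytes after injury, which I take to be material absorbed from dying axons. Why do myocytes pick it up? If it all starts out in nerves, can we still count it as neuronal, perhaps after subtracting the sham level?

Report those peptides as total myocardial UCHL1, and assess reinnervation by microscopy. Cardiomyocytes make this enzyme themselves, supplying roughly three quarters of it even in uninjured mouse myocardium. They are also the main source of the rise at both your time points. The source is established, although I could only speculate about which injury signal prompts the increase. Subtracting sham values leaves that muscle increase in your result, and a peptide carries no record of its cell.

Keep a slice of each heart out of the digest. Stain sham and infarct sections from both times for PGP9.5 and troponin T, with matching exposures and an isotype control. Myocyte signal above background confirms a muscle contribution, but dim cells don't exclude one.

For nerves, I would begin with tyrosine hydroxylase staining and see how well it resolves sympathetic fibers in your tissue. Divide fiber area outside myocytes by myocardial area, comparing border and remote regions with equivalent sham sites. Make that your reinnervation endpoint, and add the slice to your harvest protocol now.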